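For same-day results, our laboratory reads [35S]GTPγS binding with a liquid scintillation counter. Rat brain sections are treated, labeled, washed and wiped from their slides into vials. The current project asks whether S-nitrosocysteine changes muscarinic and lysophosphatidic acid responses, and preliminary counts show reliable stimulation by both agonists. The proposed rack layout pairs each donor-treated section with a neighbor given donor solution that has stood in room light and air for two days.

Give the old solution its own treatment group, and use untreated sections as the reference. Aged S-nitrosocysteine can almost abolish receptor-stimulated binding in sections, and changing the detector does not remove that interference.

1. Fill the rack with untreated, pH-matched vehicle, fresh donor and aged donor samples. Pairing only fresh with aged could exaggerate muscarinic enhancement and disguise lysophosphatidic acid inhibition.
2. Add an adenosine A1 agonist to the panel. Fresh donor has little effect there, so losing all three responses indicates nonspecific suppression.
3. Count basal vials for every group, since fresh donor can raise them. Report 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).
4. Approve aged stock as a control only when its counts show inactivity. Fading is no guarantee, and neither the inhibitor's identity nor its rate of formation is known.
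5. Check reversal of fresh-donor effects with 1 mM reduced glutathione during labeling, and compare fresh S-nitrosoglutathione, nitroprusside and 8-bromo-cGMP. Reversible effects restricted to S-nitrosothiols support S-nitrosylation but cannot rule out S-thiolation.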